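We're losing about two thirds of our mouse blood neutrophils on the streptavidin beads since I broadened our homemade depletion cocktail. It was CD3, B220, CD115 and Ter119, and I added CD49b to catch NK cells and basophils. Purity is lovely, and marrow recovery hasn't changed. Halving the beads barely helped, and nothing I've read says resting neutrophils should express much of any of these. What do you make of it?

My bet is that anti-CD49b is pulling out neutrophils with platelets stuck to them. CD49b is integrin alpha 2, which is abundant on mouse platelets, and platelets activated during collection bind neutrophils through P-selectin. That would explain why marrow, with far fewer platelets, is unaffected, and why halving the beads did little, since a few labelled platelets may be enough to capture a cell.

I'd drop CD49b and use biotinylated anti-NK1.1 in C57BL/6 mice, or anti-NKp46 in strains such as BALB/c. Basophils are scarce enough that you can often ignore them, but add anti-FcεRIα if they matter.

To confirm it, split one blood pool between the original cocktail, the current one and the replacement. Count Ly6G-positive cells before and after separation, and stain for CD41. If I'm right, many input neutrophils will be CD41-positive, and these will selectively disappear with the CD49b cocktail. Keep your scatter and singlet gates generous so you don't exclude the complexes.

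If you need to keep CD49b, draw cleanly into EDTA rather than heparin, and use calcium-free buffer with 2 mM EDTA throughout, since P-selectin binding needs calcium. Before adding antibodies, wash once or twice at about 200 g for 10 minutes at room temperature and discard the platelet-rich supernatant. Expect this to reduce the loss rather than abolish it, since spins remove only free platelets. As a last resort, depleting the donors' platelets with anti-GPIbα before bleeding may improve recovery, but it needs ethics approval and a pilot to check yield and activation.

If the loss doesn't track with CD41, the next suspect is excess or aggregated antibody binding nonspecifically, although your normal marrow recovery argues against it. Spin the stock, titrate it down and add unconjugated Fc block. If the original cocktail now performs badly too, look at what else changed in blood collection or lysis. A commercial kit validated for blood is a reasonable fallback.

Be cautious with any functional data from the current preps. The surviving third is probably selected for platelet-free, less activated neutrophils, so it may not be comparable with your earlier results.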